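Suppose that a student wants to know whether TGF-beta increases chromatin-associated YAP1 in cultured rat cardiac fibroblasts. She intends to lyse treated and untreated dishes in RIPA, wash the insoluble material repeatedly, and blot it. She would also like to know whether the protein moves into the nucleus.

**What could mislead her?** RIPA strips YAP1 from the DNA-containing pellet of cultured human skeletal muscle cells. Rat fibroblasts may behave similarly, giving misleadingly faint bands.

**Where should she start?** She should crosslink intact cells with 1 mM DSP for 30 minutes at room temperature, then quench with Tris. An uncrosslinked dish will show whether this improves retention in her system.

**How should she measure nuclear entry?** She should fractionate normally and compare with immunofluorescence, since laboratories get differing recoveries. If visibly nuclear YAP1 blots as soluble, she should try DSP first.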